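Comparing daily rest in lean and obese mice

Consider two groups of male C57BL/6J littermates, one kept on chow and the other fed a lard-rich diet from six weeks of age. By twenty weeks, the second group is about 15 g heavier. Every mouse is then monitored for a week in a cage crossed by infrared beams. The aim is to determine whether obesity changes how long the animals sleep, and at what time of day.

This question requires EEG/EMG. The familiar shortcut counts 40 seconds or more without a beam interruption as sleep, and one might expect it to exaggerate sleep in sedentary animals. In practice, it can conceal the additional one to two hours that obese mice sleep each day, notably during darkness. Thresholds of 20, 30 and 50 seconds are also inadequate. Moreover, diet can affect sleep without a corresponding effect on movement.

Summarize each animal's counts by light phase and in two-hour bins, and present them as locomotor activity that cannot establish a sleep difference. Then record EEG/EMG from both groups, confirming that the recording conditions allow normal weight gain.

Any substitute must first be checked against simultaneous EEG in each group and phase. Define each mouse's bias as substitute sleep minus EEG sleep, and accept the substitute only if the obese and lean mean biases differ by much less than the expected effect. The evidence covers only male C57BL/6J mice and supplies no correction factor. Longer thresholds and other sensors remain untested.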